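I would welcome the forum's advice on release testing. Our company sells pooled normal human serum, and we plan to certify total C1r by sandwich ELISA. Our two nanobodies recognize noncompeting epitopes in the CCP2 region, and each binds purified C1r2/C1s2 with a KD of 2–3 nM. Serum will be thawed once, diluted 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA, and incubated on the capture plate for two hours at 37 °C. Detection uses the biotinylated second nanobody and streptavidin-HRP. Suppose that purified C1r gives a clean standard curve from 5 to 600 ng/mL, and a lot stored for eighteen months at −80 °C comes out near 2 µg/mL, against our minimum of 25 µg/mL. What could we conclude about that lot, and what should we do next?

Is the reading simply out of range? At 1:100, 2 µg/mL becomes 20 ng/mL and the minimum of 25 becomes 250 ng/mL. Both lie on the curve, and a shortfall of 25/2 = 12.5-fold is far beyond ordinary imprecision.

Could affinity be limiting? Taking C1r as roughly 85 kDa, 250 µg/L divided by 85,000 g/mol is about 3 nM, near the KD. Capture may be incomplete, but the standards share that limitation, provided serum C1r binds like purified C1r.

Would I blame storage? Eighteen months at −80 °C and one thaw should not destroy most of the antigen, and pooling makes donor deficiency implausible.

Is the antigen in the same form as the standard, then? No, serum C1r is mostly assembled with C1s and C1q, and binding to purified C1r2/C1s2 does not establish access to CCP2 when C1q surrounds it. Obstructing either epitope would defeat the sandwich.

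Wouldn't dilution in calcium-free PBS release it? It may loosen this calcium-dependent complex, but there is no chelator, so I cannot assume complete release. Serum also contains C1 inhibitor, and two hours at 37 °C could allow C1r to activate and become covalently trapped by it. The inhibitor binds the protease domain next to CCP2 and might obstruct a nanobody. Both are risks that the purified proteins never tested, and good recovery of spiked C1r would not exclude masking of the native protein.

What do I conclude? The lot cannot yet be certified, but it has not been shown to be deficient. I think under-recovery is much more likely than true loss, though I am unsure of the mechanism.

I would hold the lot and compare it with fresh normal serum in both this ELISA and a quantitative reducing C1r immunoblot against purified standards, counting intact, cleaved and inhibitor-bound forms. I expect both sera to read low by ELISA and normal by blot, in which case the assay needs redevelopment before it judges any lot.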